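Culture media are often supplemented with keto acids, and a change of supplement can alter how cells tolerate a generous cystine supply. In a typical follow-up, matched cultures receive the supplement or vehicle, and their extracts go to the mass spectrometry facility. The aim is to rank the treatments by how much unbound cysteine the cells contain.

1. Extract saline-washed cells in plain 80% methanol. Carbonyls such as pyruvate bind cysteine reversibly, and even mild N-ethylmaleimide (NEM) treatment releases it, potentially erasing the difference you want.
2. Use HILIC–MS to measure 1DC and 3GC ([M−H]⁻ 192.0336). These stable products of cysteine and triose phosphates form before harvest, so they reflect what was free in the cell.
3. Match cell volumes, verify both peaks against labelled standards to exclude isomers, and report standard-normalised fold changes. These slowly responding surrogates cannot give concentrations.
4. Measure the pyruvate adduct, 2MTDC, in an unspiked aliquot, since NEM-quenched standards would deplete it.
5. Extract sister wells with 0.5 mM NEM for total available cysteine. If this holds up while 2MTDC rises and the conjugates fall, infer sequestration.
6. Check triose phosphates and conjugate export, since either can shift the readout.
7. Verify that extra cystine raises the conjugates and erastin lowers them, because support so far is indirect and limited to a few cancer cell settings.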